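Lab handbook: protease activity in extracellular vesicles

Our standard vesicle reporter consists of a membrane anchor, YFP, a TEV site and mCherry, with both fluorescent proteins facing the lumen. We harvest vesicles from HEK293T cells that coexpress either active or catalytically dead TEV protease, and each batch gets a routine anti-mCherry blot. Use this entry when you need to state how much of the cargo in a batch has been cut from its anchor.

1. Record the mCherry band ratio as provisional. Free mCherry can blot so weakly that cleavage looks five to ten times lower than it is.

2. Probe the same samples with anti-GFP and calculate P/(P + U) for each antibody, where P is product and U is precursor. Each cut creates both fragments, so a mismatch signals bias.

3. Load equal amounts of reporter from both preparations and calculate 1 − U(active)/U(dead). This compares one species with itself, though it counts degradation too and is noisy at low cleavage.

4. When possible, include equal amounts of fully cleaved and uncleaved standards. Calculate k = P(cleaved)/U(uncleaved) and report P/(P + kU), which corrects for unequal detection. Never borrow k, because evidence for the bias comes from limited conditions.

5. Permeabilize immobilized vesicles and image the fraction of mCherry lost, using the dead-protease batch as background. Cut cargo escapes while precursor stays anchored, so this checks the answer without any transfer.

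6. If you have only the routine blot, write "actual cleavage may be much higher" on the batch record, so nobody discards good material.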